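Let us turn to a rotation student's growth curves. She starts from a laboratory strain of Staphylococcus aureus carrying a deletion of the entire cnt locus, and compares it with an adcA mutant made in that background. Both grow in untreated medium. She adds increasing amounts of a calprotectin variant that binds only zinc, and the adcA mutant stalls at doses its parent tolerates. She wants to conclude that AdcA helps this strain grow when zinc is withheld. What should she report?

Report the defect as measured, and conclude that AdcA supports this strain's growth under zinc restriction. Subtract the blanks, divide each strain's optical density with protein by its density without, and call that ratio R. At each dose, the defect is 1 − R(mutant)/R(parent).

When would we hesitate over this reagent? We would hesitate if the cells had a working broad-spectrum metallophore system. Staphylopine can cover for a missing AdcA under native calprotectin, but the zinc-only variant leaves manganese and iron free, and those metals appear to hinder that backup route. An adcA mutant can then show a defect that the native protein would not produce.

Now look at her genotypes. The cnt locus encodes the production and transport of staphylopine, and neither strain has it. There is no metallophore route here for the free metals to hinder, so the ordinary reading holds, and she needs no additional protein series to make her claim. She names the variant and the genetic background in her legend, plots the defect against dose, and moves on.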